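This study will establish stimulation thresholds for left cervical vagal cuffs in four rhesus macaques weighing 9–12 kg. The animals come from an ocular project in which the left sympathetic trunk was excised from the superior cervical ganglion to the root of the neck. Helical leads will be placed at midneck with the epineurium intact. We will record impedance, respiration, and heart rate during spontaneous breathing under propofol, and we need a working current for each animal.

An intact epineurium is a concern in macaques when the sympathetic trunk adjoins or merges with the vagus, because one cuff can then drive both nerves and may reverse the cardiac response. These animals have no trunk at the implant site. We will therefore preserve the epineurium as planned and use an ordinary threshold analysis. Opening it would risk fascicles with nothing to separate.

1. We will check each lead against an expected impedance of about 2.4 ± 1 kΩ at 1 kHz, and inspect the seating and connections of outliers before closure.
2. Each trial will consist of a 30-second biphasic train at 30 Hz and 100 µs per phase, preceded and followed by at least 30 seconds of rest. Currents will ascend from 0.2 mA, with repeats at each level.
3. We will express respiratory and heart rates as 100 × (rate − baseline) / baseline, using the preceding rest as baseline. We will examine the full train, since breathing changes little during its first half.
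4. Threshold will be the lowest current that reproducibly reduces respiratory rate by more than 20%. We anticipate values near 1 mA and will report each animal separately.
5. Heart rate will be a secondary outcome. A decline of only a few percent is expected and will not justify more current. Unexpected responses will prompt checks of the lead and anesthetic depth.
6. Beginning about two weeks after surgery, we will determine awake thresholds from falls in expired carbon dioxide, using nasal capnography and 10-second trains. We anticipate roughly 0.5–1 mA and will end testing at any sign of discomfort.

Because the expected ranges have limited support, working currents will come from each animal's own repeatable, tolerated responses. Conclusions will be restricted to this preparation and will describe stimulation of the whole left vagus, without claims about selectivity for fiber type.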